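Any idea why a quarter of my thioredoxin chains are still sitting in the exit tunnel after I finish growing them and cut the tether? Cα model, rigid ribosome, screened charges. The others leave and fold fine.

Most likely they're the slow tail of escape, since an untethered chain leaves largely by diffusion unless folding outside pulls it along. Extend the stragglers five to tenfold and plot the C-terminal bead's position along the tunnel. If it keeps wandering, just run until exit.

If it stays put, look at the structures. Beads poking through the wall or bunched behind the constriction suggest a growth artifact, so minimize after each addition, close any wall gaps and grow more slowly, giving the chain time to diffuse outward. A persistent, partly folded lump suggests overly strong native contacts, so calibrate them against the experimental folding free energy. An extended chain with lysines against the rRNA suggests electrostatic sticking. Restart with chain charges off to confirm, and check that the Debye length is about 1 nm.

Sticking with correct settings may be real, so report those chains as not yet escaped. Dropping them would bias your folding times.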